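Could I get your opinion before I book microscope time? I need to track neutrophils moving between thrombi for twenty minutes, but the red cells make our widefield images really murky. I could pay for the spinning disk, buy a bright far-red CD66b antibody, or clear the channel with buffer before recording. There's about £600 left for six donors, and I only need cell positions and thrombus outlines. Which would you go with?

I'd buy the far-red CD66b antibody and record on your widefield with blood still flowing at about 100 s⁻¹. Haemoglobin absorbs little far-red light, and positions and outlines rarely need confocal resolution. A small vial should cover six donors within budget.

Pilot it on one sample before booking the rest:

1. Stain whole blood with Alexa Fluor 647 anti-CD66b at about 1 to 2 µg/mL for ten minutes, without washing. Use the lowest workable dose, ideally azide-free, because CD66b ligation can activate neutrophils.
2. Use an inverted microscope and a shallow channel, around 0.1 mm, focusing on the coated coverslip.
3. Capture a frame every 10 to 15 seconds, starting with exposures of 100 to 200 ms. Passing cells will blur while crawling ones stay sharp.
4. Outline thrombi in brightfield, or add about 0.1 µM DiOC6 and image it once a minute to limit photodamage.

Keep the remaining money for the spinning disk, which is worthwhile if background still defeats tracking or cells disappear into tall thrombi. You would need a fluorescent label there anyway.

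I'd avoid clearing with buffer or stopping the pump. Both slow healthy neutrophils and remove their upstream bias, probably because the attractant trails they follow depend on flow and continued thrombus growth. Save the rinse until after the movie, when it will give you a clean final image of the thrombi.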